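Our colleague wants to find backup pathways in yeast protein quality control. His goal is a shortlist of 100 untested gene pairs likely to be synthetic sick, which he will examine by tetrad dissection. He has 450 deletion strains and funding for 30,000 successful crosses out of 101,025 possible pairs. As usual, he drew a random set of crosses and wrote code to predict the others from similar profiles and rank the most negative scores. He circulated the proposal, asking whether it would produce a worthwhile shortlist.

The shortlist depends on the imputed scores, and those depend on finding the right neighbors for each gene. At his coverage of about 30%, two genes will have only around 450 × 0.3², or 40, measured partners in common. Noisy matches could send him off to dissect tetrads for unremarkable pairs.

With more than half the map missing, he should favor complete profiles for a random panel. A panel of m genes costs m(450 − m) + m(m − 1)/2 crosses. Choosing 70 and crossing them with everything, including one another, takes 29,015 and raises the overlap to 70. That extra overlap is the likely, though unproven, reason panels can predict better.

The remaining 985 crosses should be random pairs outside the panel, withheld from similarities and features. Their correlation with the predictions tests the very block his shortlist will come from. Pathways resembling no panel member may still be missed.

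Because labs have had mixed outcomes, he should first mask a comparable dense map several times under both designs and see which top 100 contains more strongly negative pairs.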